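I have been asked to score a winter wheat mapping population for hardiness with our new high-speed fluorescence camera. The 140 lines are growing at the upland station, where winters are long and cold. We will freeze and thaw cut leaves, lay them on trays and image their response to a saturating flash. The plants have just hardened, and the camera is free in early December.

A December ranking could put the wrong lines on top, because freshly hardened leaves reflect plant survival poorly, and a camera cannot fix that. I will book February instead and collect undamaged leaves after weeks of natural frost, before growth resumes. Across line means, reaction-center density, trapping and electron transport per cross section should all correlate negatively with dissipation per cross section. If the signs are positive or mixed, I will resample later. That screen needs no survival data, but it was derived retrospectively, so I will verify key lines by regrowth.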